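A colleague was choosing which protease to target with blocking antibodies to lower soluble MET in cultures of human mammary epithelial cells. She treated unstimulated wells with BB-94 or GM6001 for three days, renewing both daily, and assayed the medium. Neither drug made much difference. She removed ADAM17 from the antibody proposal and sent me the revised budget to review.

Knock down ADAM17 stably before committing the money. Both drugs can fail to suppress days of ADAM17-dependent basal shedding despite frequent, high dosing, so she may have discarded the right target. How often this happens is unknown.

She should measure soluble MET per cell after 72 hours with two independent shRNAs and a non-targeting control, verifying depletion at the start and finish. Reduction with both restores ADAM17 to the proposal, especially if overexpressed TIMP-3 inhibits while TIMP-1 and TIMP-2 do not. Removal requires strong depletion and data precise enough to exclude a worthwhile effect.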